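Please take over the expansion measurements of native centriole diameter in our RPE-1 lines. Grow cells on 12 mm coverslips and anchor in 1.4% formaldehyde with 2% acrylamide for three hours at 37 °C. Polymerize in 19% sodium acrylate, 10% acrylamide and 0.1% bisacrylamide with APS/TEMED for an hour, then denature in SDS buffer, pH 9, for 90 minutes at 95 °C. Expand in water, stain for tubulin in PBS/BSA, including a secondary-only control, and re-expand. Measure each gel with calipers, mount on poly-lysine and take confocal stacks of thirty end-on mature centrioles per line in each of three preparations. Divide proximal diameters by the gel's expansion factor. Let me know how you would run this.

The calculation assumes that a centriole expands by the same factor as the surrounding gel. A dense, crosslinked assembly could resist swelling and appear too narrow after division. Here, however, there is no conventional fixation beforehand, and dilute formaldehyde with acrylamide favours anchoring to the polymer over crosslinking between proteins. Ninety minutes in hot alkaline SDS should then dissociate the microtubule wall. These conditions are well suited to centrioles, so substantial local underexpansion is unlikely.

The gel could also be in different states when measured and imaged, because it shrinks considerably in PBS. The sequence avoids this by measuring each gel after staining and re-expansion in water, which also accounts for differences between batches. Poly-lysine then limits drift during the stacks.

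Antibody size and optical blur affect the image without affecting the caliper reading, so neither cancels automatically. However, staining follows expansion, which reduces the antibody offset to roughly a few nanometres on the native scale. A centriole roughly 200 to 250 nanometres wide should become a ring about a micrometre across, which confocal imaging can resolve. End-on views keep that measurement in the sharper lateral plane and limit distortion from tilt.

Finally, centrioles taper distally and change as they assemble, so inconsistent sampling could mimic a difference between lines. Restricting measurements to the proximal ends of mature centrioles addresses both, and the stacks allow the correct level to be found. The secondary-only control checks background, which is unlikely to resemble a tubulin ring anyway.

None of these risks appears large enough to justify altering the protocol, so go ahead as planned. Confidence is high for comparisons between the lines and reasonably good for the corrected diameters as estimates of native size.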